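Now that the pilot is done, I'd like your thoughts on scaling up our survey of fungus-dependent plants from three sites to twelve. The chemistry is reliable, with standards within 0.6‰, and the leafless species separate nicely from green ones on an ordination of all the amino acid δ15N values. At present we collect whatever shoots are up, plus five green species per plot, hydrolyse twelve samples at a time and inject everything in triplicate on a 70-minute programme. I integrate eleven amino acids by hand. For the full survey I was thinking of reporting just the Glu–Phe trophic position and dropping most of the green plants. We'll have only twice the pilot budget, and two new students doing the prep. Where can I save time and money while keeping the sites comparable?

Save on injections and integration, but keep some green plants and don't report trophic position alone. The fungus raises Glu δ15N and the plant then raises Phe, so their difference can make a fully fungus-dependent plant look autotrophic. The signal is each amino acid's enrichment over the local greens, which also let you distinguish nutrition from site differences. Keep all eleven amino acids, since reporting two takes the same prep and run.

You need to halve the cost per site, so I would:

- Inject in duplicate, adding a third when they differ by more than about 1‰.
- Keep three green species per plot, preferably the same throughout, and express each amino acid relative to their mean, reporting Glu and Phe separately.
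- Pool three to five individuals per green species, keeping your target plants separate.
- Automate integration with fixed settings, checking Phe and crowded peaks by eye.
- Hydrolyse 24 at a time if your equipment allows, derivatising only what you can run promptly.
- Collect one tissue at one stage, such as stems at early flowering, to reduce scatter.

First, reanalyse the pilot with two injections and three greens to check that the separation survives. If costs are still too high, test single injections with every fifth sample repeated, or sample fewer plots per site.

Have both students prepare the same few pilot samples before starting, then randomise sites across students and batches. Grind enough of one plant powder now to include in every batch, since injection standards won't reveal differences in prep.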